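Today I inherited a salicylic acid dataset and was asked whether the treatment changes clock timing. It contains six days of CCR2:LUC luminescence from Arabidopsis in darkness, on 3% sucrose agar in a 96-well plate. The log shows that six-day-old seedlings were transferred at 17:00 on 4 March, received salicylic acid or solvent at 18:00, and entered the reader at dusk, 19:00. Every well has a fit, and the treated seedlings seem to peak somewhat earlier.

Could the controls simply be late? That can happen when seedlings sit through light/dark cycles in the wells, losing robustness and slipping about an hour per cycle. Salicylic acid can limit that drift and so appear to advance the clock. But these went from transfer to darkness in two hours, leaving no extra cycles to cause it.

I'll compare treatment with solvent directly, using one fitting window, second-peak phase and ordinary mean relative amplitude error. If the earlier peak holds up, I'll attribute it to the treatment and report period alongside it.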